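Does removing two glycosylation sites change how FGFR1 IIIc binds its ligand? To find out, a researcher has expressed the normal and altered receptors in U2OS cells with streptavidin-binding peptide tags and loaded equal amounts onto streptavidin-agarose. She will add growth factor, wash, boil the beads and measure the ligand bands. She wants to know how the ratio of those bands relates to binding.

Most people would reach for FGF1, the universal FGFR ligand, but it can bind this resin directly. Boiling pools that background, B, with specific binding, M for mutant or W for wild type. The observed ratio becomes (M + B)/(W + B), approaching one as B grows.

To keep B small, use 5 µg FGF2 per sample, although it is more basic. Wash with buffer containing 0.3% Nonidet P-40, then PBS. Since supporting evidence is sparse, measure B on identically treated empty beads, and subtract it only if it is well below W.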